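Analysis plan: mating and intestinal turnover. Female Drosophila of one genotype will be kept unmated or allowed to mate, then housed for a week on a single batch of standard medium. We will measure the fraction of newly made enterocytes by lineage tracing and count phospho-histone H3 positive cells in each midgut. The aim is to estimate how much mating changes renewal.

The estimate will be interpreted only once the virgin baseline is shown to be unstressed. Virgin vials can grow microbial slime on preserved food, probably because no larvae churn it. The resulting stem cell activity can hide a mating effect, whatever the sample size.

Beforehand, we will house virgins under the planned conditions and inspect their food daily for glossy or sticky film. If it appears, Nipagin will rise from 1.5 to 3 g/L for both groups, with matched solvent and transfers every one or two days. Because this dose rests on practical experience, we will verify clean surfaces and normal survival and laying.

Surfaces will be scored at each transfer. Slimy vials will be excluded and tallied by group. We will report absolute values and the mated/virgin ratio, with vials as replicates.

Extensive virgin replacement within the week will trigger a repeat of both groups under original and slime-suppressing conditions. We will conclude that mating has no appreciable effect only if the baseline is clean and the confidence interval excludes a meaningful change.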